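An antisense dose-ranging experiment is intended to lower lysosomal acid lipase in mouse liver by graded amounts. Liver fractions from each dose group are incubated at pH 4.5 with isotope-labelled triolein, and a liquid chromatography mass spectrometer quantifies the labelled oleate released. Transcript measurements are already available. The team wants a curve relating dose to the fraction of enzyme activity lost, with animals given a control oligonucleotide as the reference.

The customary approach disperses triolein in phosphatidylcholine (PC) and divides treated rates by control rates, which can flatten the curve badly. Lysosomal acid lipase (LAL) works poorly on that surface, and the spectrometer counts oleate from every lipase alike.

Write the control rate as S + B, where S comes from LAL and B from other enzymes. Losing a fraction k of LAL gives (1 − k)S + B′. The apparent fractional loss is therefore:

[kS − (B′ − B)] / (S + B)

Even with unchanged background, this understates k. When S is small, a modest rise in background can erase the loss.

Enlarge S with negatively charged lipids, combining 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar) and optionally 17 µM bis(monoacylglycero)phosphate. Next, remove background by calculating D, the vehicle rate minus the rate with 20 µM Lalistat 2, for each sample. It follows that k = 1 − D(treated)/D(control).

PC alone remains useful for studying B. Evidence for masking is limited and comes from knockouts, so first try both emulsions on control and top-dose samples.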